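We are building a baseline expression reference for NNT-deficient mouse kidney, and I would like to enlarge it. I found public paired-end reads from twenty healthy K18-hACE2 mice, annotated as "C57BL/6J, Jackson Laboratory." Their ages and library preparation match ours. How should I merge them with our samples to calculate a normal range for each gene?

First find out which mice belong in a deficient reference. This line has SJL/J ancestry, so despite the Jackson annotation, any or all could carry intact Nnt. Search each animal's raw reads for exact 31-base matches to exon 2, which the C57BL/6J deletion spares, and exon 9, which it removes. Gene totals cannot decide this, because the deleted allele is still transcribed. Admit mice with plentiful exon 2 and no exon 9, exclude those expressing both, and leave sparse samples unassigned. Then merge the qualifying animals, accounting for batch.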